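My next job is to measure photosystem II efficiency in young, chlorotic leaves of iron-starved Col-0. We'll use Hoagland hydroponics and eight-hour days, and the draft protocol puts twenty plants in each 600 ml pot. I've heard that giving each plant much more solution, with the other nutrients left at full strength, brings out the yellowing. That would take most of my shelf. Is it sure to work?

Yes. Young leaves of short-day hydroponic Col-0 are exactly where this is known to hold. One plant per 100 ml gives clear chlorosis, whereas crowding keeps the plants greener. At the draft's 30 ml each, I'd be taking fluorescence readings from leaves with a muted symptom.

I'll put three plants in each pot, giving 200 ml apiece, inside the recommended 100–400 ml. They'll get three weeks with 25 µM Fe(III)-EDTA at 23°C and 200 µmol/m²/s, followed by ten days without iron. Control pots will keep their iron and have the same plant numbers and solution changes.

Sulphate stays sufficient, and manganese and zinc stay at their normal levels. Their accumulation accounts for part of the chlorosis, which lessens when both are diluted. I won't try to save space by spiking crowded pots with them, since a shortage of these metals hasn't been shown to be why such pots stay green.

I'll reserve the shelf for replicate pots, then dark-adapt the plants on day ten and measure Fv/Fm on the youngest leaves.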